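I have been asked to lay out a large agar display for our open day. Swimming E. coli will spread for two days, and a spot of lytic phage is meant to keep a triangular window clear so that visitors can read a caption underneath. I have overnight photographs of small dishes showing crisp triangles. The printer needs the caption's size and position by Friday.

First I must rehearse at full scale, using a 24-cm plate, a corner inoculum, phage 2 cm ahead, mineral oil, and 48 hours of photographs. Enlarging the overnight triangle could put the caption under bacteria, because leftover attractant draws the surviving fronts together. They may meet around 15 cm out and leave only a thin infected trail thereafter.

I will trace the front by subtracting neighboring frames, check for constant gap width and matching infection and front speeds, and size the caption from the actual clearing. Simulating with exponential latency or one combined nutrient-attractant would hide this closure.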